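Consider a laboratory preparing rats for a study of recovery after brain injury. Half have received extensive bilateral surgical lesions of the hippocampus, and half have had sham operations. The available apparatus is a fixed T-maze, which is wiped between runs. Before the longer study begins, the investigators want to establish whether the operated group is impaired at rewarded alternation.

Rats can solve alternation from several sources of information, including the room, their heading, and features of the arms. This redundancy matters when a circuit is only partly suppressed, as in chemogenetic inhibition, because the remaining cues may sustain normal scores. Such experiments call for an additional, pretrained condition in which the maze is rotated between runs while the start keeps its place in the room.

These animals, however, have extensive permanent lesions, which usually impair even the standard task. The fixed maze is suitable, and rotation is unnecessary for the question asked.

Proceed conventionally. After recovery and habituation, run about twelve sessions of eight trials. Force the rat into one baited arm, return it to the start after roughly ten seconds, and reward entry into the other. Balance left and right samples, with no more than two alike in succession, and keep the tester unaware of group. Compare percent correct between groups, treating the rat as the unit of analysis. Inspect running times for motor or motivational problems, and confirm lesion extent histologically when the study ends.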